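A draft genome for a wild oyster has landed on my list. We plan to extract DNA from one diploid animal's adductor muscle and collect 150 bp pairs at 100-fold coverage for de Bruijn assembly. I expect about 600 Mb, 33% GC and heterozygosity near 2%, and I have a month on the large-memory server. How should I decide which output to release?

The software has to fold two parental copies into a single sequence while seeing only short stretches. Where differences are crowded, a method with such a narrow view may be unable to tell that both stretches belong in the same place, and so write out each.

The oyster's alleles could probably be separated in this way, leaving me with an oversized draft whose users would report duplications that the animal doesn't have. In heterozygous nematodes, a slight change of setting can shatter an assembly and add about half to its length, while real sequence goes missing. For a mollusc that is only a suspicion, and neither the size nor the bad settings need carry over.

My own reads can settle it. I'll get expected size and heterozygosity from their k-mer spectrum, assemble over a run of adjacent settings, and distrust outputs that shrink steeply when the minimum contig length goes from 200 bp to 1 kb. Then I'll map back, remove duplicates and call SNPs. Expansion should show as extra length with too little depth and heterozygosity, and local collapse as too much of both. I'll release the most contiguous draft that agrees with the expected values.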